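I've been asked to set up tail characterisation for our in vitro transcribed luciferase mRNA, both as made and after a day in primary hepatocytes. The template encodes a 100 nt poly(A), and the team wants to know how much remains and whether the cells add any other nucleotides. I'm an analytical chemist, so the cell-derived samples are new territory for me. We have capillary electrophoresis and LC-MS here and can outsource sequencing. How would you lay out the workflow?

I'd use LC-MS for the starting material and outsource sequencing for the cell samples, where your mRNA is scarce amid host RNA.

- As made, check integrity by capillary electrophoresis. Digest roughly 20 to 50 µg with RNase T1, capture tails on oligo(dT) beads and run ion-pair LC-MS.
- Harvest washed hepatocytes at about 2 and 24 hours, in triplicate, straight into lysis reagent. Aim for 1 µg total RNA each.
- Request 3' adapter ligation, luciferase-specific PCR with unique molecular identifiers, and PacBio HiFi sequencing for length and composition. Avoid oligo(dT) selection, which loses short tails. Nanopore suits length alone.

Spike your original mRNA into untreated cell lysate as a processing control. Amplicons may overstate U at the start of the tail, so if you see more there than in this control, confirm it by ribodepleted RNA-seq before crediting the cells. Remember that mRNA trapped in endosomes can retain its tail, masking cytoplasmic shortening.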